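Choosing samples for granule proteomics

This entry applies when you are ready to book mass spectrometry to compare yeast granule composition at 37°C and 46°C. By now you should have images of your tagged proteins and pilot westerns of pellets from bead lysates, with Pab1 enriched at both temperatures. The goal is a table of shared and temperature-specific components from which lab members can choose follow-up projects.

1. Extend the pilot before submitting anything. Mild-heat foci can shed proteins during lysis while retaining Pab1, which would put shared components in the severe-only column.
2. Divide every culture, including unstressed cells, immediately after treatment. Save cells for imaging and harvest half natively to reveal stable associations.
3. Crosslink the remainder before lysis with 1% formaldehyde for 1 hour on ice, then add 0.1 M glycine and wash. This is the decisive step, because it can hold loosely bound proteins in place.
4. Lyse cold, remove debris at 2,000 × g and collect granules at 10,000 × g, spinning for 10 minutes each time. Reverse crosslinks in sample buffer for 20 minutes at 95°C so that proteins migrate properly.
5. Require pellet-to-supernatant ratios above the matching unstressed control, with Pyk1 remaining soluble, because fixation can trap bystanders.
6. Submit both preparations if proteins with visible foci become enriched only after fixation, since they are probably labile components. This recovery has little testing behind it, so confirm important table entries by colocalization at each temperature.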